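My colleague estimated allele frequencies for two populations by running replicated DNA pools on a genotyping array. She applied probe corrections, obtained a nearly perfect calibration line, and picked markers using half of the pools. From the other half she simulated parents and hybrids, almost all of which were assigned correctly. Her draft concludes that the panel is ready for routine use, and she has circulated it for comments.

The conclusion is premature, because both halves were measured the same way. Pool error exaggerates divergence, probably in part by erasing rare shared alleles, and neither splitting the data nor a tight calibration line prevents that.

She should obtain individual genotypes for some pooled samples, preferably ones unused in calibration. Calculating Fst each way against one unchanged population will reveal the overestimate, overall and at her markers.

The simulation then needs redoing. Zeros and ones should move inward by the typical true frequency of a missed allele, with 0.025 as a first guess. For each resulting f in both populations, she should sample Beta(kf, k(1 − f)) at k = 200 and retain the first value that narrows the gap to the other population. Panel Fst between simulated parents should decline by at least the overestimate. Otherwise, k must be smaller.

Selection bias calls for a further run on populations outside marker discovery. Her draft should call the adjustment a cautious heuristic, untested on real hybrids, which does not yield unbiased frequencies.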